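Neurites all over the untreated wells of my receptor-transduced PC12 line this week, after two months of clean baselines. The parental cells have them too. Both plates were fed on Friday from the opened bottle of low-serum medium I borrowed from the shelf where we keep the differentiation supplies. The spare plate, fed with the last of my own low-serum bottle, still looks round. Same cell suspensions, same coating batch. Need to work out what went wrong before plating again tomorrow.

The borrowed bottle almost certainly did it, most likely because someone had already added NGF or another differentiation supplement. The parentals responded too, which clears the receptor, and the round spare plate clears the cell suspensions and coating. I'll set the bottle aside, check its label and cap, and ask its owner today what went in.

For tomorrow, I need a fresh bottle of low-serum medium, since mine is finished. I'll make it to my usual recipe from unopened base medium and the same serum lots, then plate from stock flasks that never saw the borrowed medium. If those were fed from it too, I'll thaw a vial and accept the delay. Neurites retract after NGF withdrawal, but primed PC12 cells regrow them faster, so washing won't restore a trustworthy baseline. Both affected plates are out of the analysis, including their treated wells.

Confirmation can run alongside the experiment. I'll give spare wells of naive parental cells fresh medium, borrowed medium, or fresh medium with 50 ng/mL NGF, and look daily for three days. Neurites in the borrowed medium and NGF wells, with round cells in fresh medium, would settle it. For a head start, I can switch a few wells of the spare plate to the borrowed medium today, although seeing nothing by morning wouldn't clear the bottle.

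If nobody knows what's in it and the identity matters, an NGF-neutralizing antibody should block the outgrowth. If it blocks only my NGF control, a cAMP-raising supplement such as forskolin, or FGF, is next on the list. A different serum content is possible, but unlikely to produce this many neurites alone. Replacing the bottle fixes all of these. Only if the fresh medium also gives neurites will I go through its components one at a time.

I'll keep my new medium in labeled 50 mL aliquots away from the differentiation shelf, and add NGF only to the volume needed that day.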